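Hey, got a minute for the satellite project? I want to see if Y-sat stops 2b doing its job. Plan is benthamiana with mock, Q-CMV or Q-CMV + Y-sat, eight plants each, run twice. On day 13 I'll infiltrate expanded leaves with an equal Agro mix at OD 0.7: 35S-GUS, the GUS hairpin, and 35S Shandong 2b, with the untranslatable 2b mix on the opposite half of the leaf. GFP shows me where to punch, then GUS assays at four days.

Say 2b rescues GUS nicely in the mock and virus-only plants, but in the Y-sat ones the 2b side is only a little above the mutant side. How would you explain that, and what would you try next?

I'd read that as Y-sat interfering with 2b suppression, most likely because its abundant siRNAs occupy 2b, leaving the hairpin's siRNAs free to silence GUS.

Could infected leaves just express the Agro constructs poorly? Your virus-only plants are infected too and rescue nicely, so infection itself doesn't explain it. Each half-leaf comparison also shares the same leaf condition, and GFP confirms that you're punching expressing tissue.

Next I'd immunoprecipitate 2b from infected plants with and without Y-sat, then probe for satellite and GUS siRNAs, normalizing to recovered 2b. Competition predicts plenty of bound satellite siRNA and less bound GUS siRNA. Raising the 2b dose should also restore some rescue.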